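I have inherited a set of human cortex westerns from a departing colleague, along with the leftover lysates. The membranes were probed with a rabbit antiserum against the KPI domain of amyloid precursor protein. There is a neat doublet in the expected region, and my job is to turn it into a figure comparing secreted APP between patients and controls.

My instinct is to call the doublet alpha and beta and add them up. But what shows that either band has a cleaved end? In cortex, KPI antiserum can pick up something around 100 kDa that both end-specific antibodies miss, perhaps APLP2 or immature APP. That observation rests on one antiserum, so I need to test ours.

I'll run pooled leftovers on a 7.5% gel, with our rabbit antiserum and mouse anti-sAPPα in different channels, and anti-sAPPβ alongside. I want the KPI band that coincides with the higher sAPPα band. Lying near the lower one proves nothing, since that comes from KPI-free APP695. My fixed box will stop at the trough above 100 kDa, and I'll log the signal below as unidentified.

Can I then write "secreted"? Not yet, because uncleaved APP can run in the same place. I must look up the lysis buffer and probe for the intracellular C-terminus. Unless I can exclude full-length protein, my axis will read "APP-KPI immunoreactivity", and secretion will need its own cleavage-specific measurements.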